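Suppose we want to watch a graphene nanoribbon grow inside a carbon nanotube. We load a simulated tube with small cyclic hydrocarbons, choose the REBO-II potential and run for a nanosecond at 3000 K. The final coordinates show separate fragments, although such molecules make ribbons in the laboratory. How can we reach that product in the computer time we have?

Notice that those fragments still carry their hydrogen, which blocks fusion. More heat would destabilize the tube, so we weaken the C–H bond, raising its attractive exponent β from 1.4344 to about 1.54 Å⁻¹. That leaves a 3.8 eV bond. Why stop there? Hydrogen also caps the ribbon's edges, and bare edges tend to curl into cages or inner tubes. The window is narrow, so scan 1.50 to 1.57 in steps of 0.01. Keep the value that gives many hexagons, a flat sheet and roughly three bound hydrogens per ten guest carbons.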